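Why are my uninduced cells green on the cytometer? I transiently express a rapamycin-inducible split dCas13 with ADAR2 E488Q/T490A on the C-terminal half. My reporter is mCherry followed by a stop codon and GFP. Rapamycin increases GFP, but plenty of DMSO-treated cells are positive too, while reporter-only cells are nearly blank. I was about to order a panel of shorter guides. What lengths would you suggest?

Hold the order until you have run a tube with just the reporter and the deaminase half. Rapamycin only recruits an enzyme that is already working. Overexpressed hyperactive ADAR2 can fix a stop codon without any guide, and the guide generally contributes little extra background.

Record GFP/mCherry at matched deaminase expression for reporter only (R), your new tube (A), that tube plus guide (G), everything with DMSO (D), and everything with rapamycin (L). Roughly, A−R is the enzyme acting alone, G−A is the guide, and D−G is spontaneous reassembly.

If (A−R)/(D−R) is high, clone wild-type and E488Q versions to run beside yours. E488Q/T490A tends to boost the off signal along with the on signal. Pick the best L/D that gives you enough editing, and confirm by sequencing RT-PCR products.

Screen guides after that, with and without drug. Keep a 50-nucleotide spacer in the panel, because it can beat 30 for induced editing. Evidence across reporters is thin, so if your own G−A proves substantial, move guide redesign forward.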